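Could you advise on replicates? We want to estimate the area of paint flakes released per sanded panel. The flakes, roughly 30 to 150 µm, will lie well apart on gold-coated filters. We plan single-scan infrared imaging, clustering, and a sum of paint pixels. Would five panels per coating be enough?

Possibly, but your sizes depend on each pixel being recognisable. Where signal fades towards an object's border, classification trims the border away, and replication merely repeats that error.

Infrared spectra weaken at particle edges, so I suspect you would understate paint release. Fast Raman maps of plastics can miss particles and lose proportionally more area, although reports are mixed and your flakes need their own check.

Before fixing the number of panels, photograph a pilot filter, outline the flakes with a local threshold, and validate the outlines against hand-marked images. Identify each flake with one longer spectrum near its centre, trying several positions on a few. Divide the quick map's paint area by the optical area of confirmed flakes. If it falls short, take counts and sizes from photographs throughout, and calculate your replicates from the variation between panels in those totals.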